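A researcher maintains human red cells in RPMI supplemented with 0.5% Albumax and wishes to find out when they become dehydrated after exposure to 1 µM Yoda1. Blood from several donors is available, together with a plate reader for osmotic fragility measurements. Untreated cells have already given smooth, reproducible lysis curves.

**1. Most people would first try a 30-minute incubation, perhaps adding an hour or two to be safe. What is wrong with that?**

It ends too soon. Half an hour suffices in saline containing 2 mM calcium, but in this culture medium the shift takes about six hours to emerge. Treated and control curves should coincide for the first three hours or so. The likely explanation is that RPMI's 0.42 mM calcium limits Gardos channel opening, slowing the net salt loss that draws water out. Calcium signals and shape changes appear within minutes and cannot tell you when to sample.

**2. How should the experiment be run?**

- Set up drug and vehicle suspensions from about four donors at 37 °C.
- Sample both at 0.5, 3, 6 and 24 hours. The last two times matter most.
- For a positive control, apply the same dose, or vehicle, for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.
- Add 10 µL of each sample to 250 µL of each saline in a hypotonic series. Wait 5 minutes, centrifuge, and read the supernatants at 415 nm.
- Fit four-parameter sigmoids to find C50, the tonicity of half-maximal lysis.
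- For each donor and time, calculate ΔC50 = C50(treated) − C50(vehicle). Values below zero indicate dehydration.

**3. How should the outcome be judged?**

If only the saline control shifts early, the drug is active and the medium accounts for the wait. If that control also fails, troubleshoot the stock and assay. Verify late shifts by measuring (wet mass − dry mass)/dry mass, corrected for trapped medium, and checking that potassium lost exceeds sodium gained.

Evidence for the timing is slim, and small earlier changes may escape detection. Add intermediate samples around your own onset, and repeat the time course for fresh versus precultured cells, higher doses, extra calcium or PIEZO1 variants.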